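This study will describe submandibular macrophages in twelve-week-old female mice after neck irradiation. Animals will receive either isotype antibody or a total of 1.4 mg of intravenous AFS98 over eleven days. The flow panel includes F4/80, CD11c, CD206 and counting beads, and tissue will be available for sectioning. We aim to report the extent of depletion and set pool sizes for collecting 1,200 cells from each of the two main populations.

The conventional analysis applies the fall in total macrophages to every subset, but that figure mainly tracks the abundant CD11c+CD206− population. CD206+ cells may respond differently, although both require CSF1R during development. Their relative sparing is inconsistent between laboratories, for reasons nobody has isolated, so we will determine it under our own conditions.

The provisional budget will assume 0.05 retention for both populations, applied to age-matched untreated yields. Before fixing numbers, we will take a few irradiated mice per arm through the full schedule.

The primary measure will be each subset's absolute count per gland after AFS98, divided by its isotype count. Percentages will be descriptive only, because a population's share can rise while its number falls. Sections stained for IBA1 and CD163 will distinguish loss from poor extraction.

For each subset, mice per replicate will equal 1,200 × 1.5 divided by the treated sorted yield per mouse, rounded up. We will adopt the larger value, whichever population produces it. We will call depletion selective only if counts and imaging agree.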